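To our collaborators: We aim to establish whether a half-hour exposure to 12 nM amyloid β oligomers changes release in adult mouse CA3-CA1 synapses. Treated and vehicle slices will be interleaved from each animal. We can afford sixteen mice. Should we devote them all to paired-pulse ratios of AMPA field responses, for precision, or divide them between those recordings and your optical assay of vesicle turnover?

Variation between mice would ordinarily argue against dividing them, but each of yours supplies its own control. More important is that the first design rests wholly on a proxy that the treatment might bias. Repetition shrinks scatter and leaves bias untouched, so it can produce a very convincing zero.

Your proxy assumes that AMPA receptors handle a pair of pulses alike in both groups. If oligomers leave them desensitized before the first pulse, the second response may look relatively larger, offsetting the fall in ratio caused by extra release. All sixteen mice could then agree on a false negative. Treat this as something to test, because the explanation is unreplicated and labs differ on whether desensitization lowers the ratio in the first place.

Divide the animals. Release can increase near your dose, and decrease at much higher ones, and a steady ratio does not exclude a change. We will make FM1-43 unloading the deciding measurement, as it needs no postsynaptic response. On your side, collect supporting pairs at 25 and 50 ms with 100 µM cyclothiazide blocking desensitization in both groups. Match solvent and exposure, and wait at least 10 minutes before baseline. Reserve time-matched slices without the drug, so that you can measure what it does by itself.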